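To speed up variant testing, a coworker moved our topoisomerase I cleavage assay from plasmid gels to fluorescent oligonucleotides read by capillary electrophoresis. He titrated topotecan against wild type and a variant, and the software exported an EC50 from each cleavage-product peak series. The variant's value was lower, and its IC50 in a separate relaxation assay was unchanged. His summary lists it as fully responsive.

The summary needs the size of the response before it can say that. On any instrument, EC50 locates half of a sample's own maximum, so a resistant variant yielding little product can score lower, even with an unchanged IC50. Reopen the traces from matched, active enzyme preparations and calculate cleaved peak area divided by cleaved plus intact area. Subtract each enzyme's drug-free fraction from its fraction at saturating topotecan, then compare these net plateaus across replicates. A similar plateau supports his conclusion, whereas a much smaller one supports resistance and makes the EC50 unreliable.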